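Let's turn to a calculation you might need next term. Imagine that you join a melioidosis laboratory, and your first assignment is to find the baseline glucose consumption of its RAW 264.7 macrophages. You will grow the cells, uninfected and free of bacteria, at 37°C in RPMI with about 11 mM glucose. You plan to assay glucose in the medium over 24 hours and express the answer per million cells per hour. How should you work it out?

A hasty answer would count carbon as consumed when it was still in the dish, if something were turning glucose into gluconate and leaving it there. That is what happens with this laboratory's bacterium. Shake *Burkholderia pseudomallei* in RPMI with citrate, and something like 30–90% of the glucose spends a while in the medium as gluconate. For those cultures, you follow both compounds and take the drop in their molar total.

But look at what is in our wells. There are macrophages and no bacteria. Macrophages bring glucose in directly through their transporters, so the glucose that leaves the medium has entered the cells. The ordinary subtraction works.

First, seed replicate wells and let the cells attach. Include extra wells for counting, along with wells of medium alone to reveal evaporation.

Second, add a known volume of fresh medium and sample it immediately. Measure that starting concentration, because serum and other supplements shift it from the value on the bottle. Count the viable cells at the same time.

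Third, collect medium and count cells from parallel wells at, say, 6, 12 and 24 hours. Spin out any floating cells and assay glucose against standards, diluting into the linear range.

Fourth, multiply concentration by volume at each time, allowing for any evaporation, and subtract the later amount from the earlier one. Millimolar times millilitres gives you micromoles.

Finally, divide by the hours elapsed and by the average number of cells, in millions, over that interval. These cells multiply quickly, so using only the starting count would inflate your rate.

Yes, they will release lactate, but they make it from sugar they have already taken in and metabolized, and that intake is what you were asked to measure. Go ahead with the glucose assay alone, and report its decline as glucose consumption.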